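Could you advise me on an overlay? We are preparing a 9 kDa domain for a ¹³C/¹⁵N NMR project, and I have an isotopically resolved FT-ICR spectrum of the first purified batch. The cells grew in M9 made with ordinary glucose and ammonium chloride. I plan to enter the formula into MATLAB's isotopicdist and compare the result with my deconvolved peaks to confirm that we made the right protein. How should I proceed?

Ordinary glucose and ammonium chloride mean that this batch has natural isotope abundances, which is what isotopicdist was designed for. Its peaks can stray by many ppm when the abundances are edited to nearly 100% ¹³C and ¹⁵N, but you are making no such change. Go ahead with the defaults. Enter the formula, including any tag remnant and disulfides, scale both patterns to their tallest peak, and compare neutral masses and heights. If they disagree, make the usual checks of calibration, isotope peak assignment, adducts and loss of the initial methionine.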